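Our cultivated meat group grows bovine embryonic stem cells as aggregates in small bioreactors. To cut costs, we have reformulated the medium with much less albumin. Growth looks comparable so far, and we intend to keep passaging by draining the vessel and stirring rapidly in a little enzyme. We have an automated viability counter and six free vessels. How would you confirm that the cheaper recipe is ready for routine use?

Build the comparison around how many cells survive to be collected. Changing the medium can turn a reliable stirred harvest into one that loses around half the cells, and the survivors can still give a reassuring viability. The evidence for this is narrow and may not extend to bovine cells, so check directly.

1. Run three vessels per recipe, using the original recipe to define acceptable recovery.
2. Just before each harvest, sample the fully suspended culture and record the volume remaining.
3. Digest the pelleted sample in a tube with the same enzyme, temperature, and time as the vessel. Flick occasionally, pipette only at the finish, and count in triplicate, correcting to the original sample volume.
4. Multiply that density by the remaining volume to get the cells available. Divide the total harvested by this figure.
5. If the tube yields far more per millilitre of culture, suspect shear ahead of excess digestion, because enzyme exposure was equal. Try slower stirring or gentle dissociation outside the vessel, treating both as unproven.

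Retain the original recipe until recovery, fold expansion, and aggregate appearance hold for three consecutive passages.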